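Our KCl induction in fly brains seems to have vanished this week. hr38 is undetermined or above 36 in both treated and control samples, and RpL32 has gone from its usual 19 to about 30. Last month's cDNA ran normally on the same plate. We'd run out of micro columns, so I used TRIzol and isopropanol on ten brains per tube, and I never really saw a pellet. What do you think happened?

You most likely lost the RNA at the precipitation or wash. Ten brains give very little, and without carrier the pellet is easily discarded unseen. An eleven-cycle shift in RpL32 means roughly 2,000-fold less template, enough to put hr38 beyond detection, so the induction may have worked perfectly well. Last month's cDNA clears the qPCR itself.

Less likely are phenol or guanidine carryover inhibiting reverse transcription, or a failed RT batch. Measure the RNA with a high-sensitivity Qubit assay, since NanoDrop is unreliable at these levels. If RNA is present, reverse transcribe a known good RNA alone and mixed with your sample. Failure of just the mixture means inhibition, so reprecipitate and wash again. If both fail, replace the RT reagents.

Next time, homogenise in 500 µl TRIzol, separate with 100 µl chloroform, and add 15 to 20 µg GlycoBlue or glycogen to the aqueous phase before 250 µl isopropanol. Chill for an hour at −20°C, then spin at 12,000 g or more for 20 to 30 minutes at 4°C, hinges outward so you know where to look. Wash twice with 75% ethanol, removing it by pipette, dry briefly and dissolve in 10 µl.

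Try spare brains first, and check that RpL32 returns to about 19. If it doesn't, freeze your treated brains in TRIzol at −80°C until columns arrive.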